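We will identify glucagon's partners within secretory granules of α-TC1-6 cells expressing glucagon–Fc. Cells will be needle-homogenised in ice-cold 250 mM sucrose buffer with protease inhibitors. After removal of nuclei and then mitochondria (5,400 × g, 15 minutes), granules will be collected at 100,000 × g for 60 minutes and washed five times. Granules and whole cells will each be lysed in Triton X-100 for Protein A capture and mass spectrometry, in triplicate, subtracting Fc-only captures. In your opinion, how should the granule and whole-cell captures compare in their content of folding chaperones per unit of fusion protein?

Spinning a post-mitochondrial supernatant at 100,000 × g is the classic way to collect microsomes, so this pellet will contain abundant ER and Golgi vesicles alongside granules. Five washes will simply re-pellet them. Triton will then release newly made glucagon–Fc still bound to BiP, GRP94 and protein disulphide isomerases.

Pure granules should be chaperone-poor, but I expect these captures to contain broadly similar amounts per unit of fusion protein to the whole-cell captures. Fc-only subtraction cannot remove glucagon-dependent binding that occurred in the ER. Before calling anything a granule partner, add a density gradient and confirm that chromogranin A separates from calnexin.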